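Does a blocker remove only what it is meant to? Capsaicin is used to inactivate sensory nerves around blood vessels, but the peptide it releases also curbs the lining's output of nitric oxide, a dilator. Dilation lost for either reason gets counted as neural.

Likewise, catalase is used to strip peroxide from honey, but can also relieve bacteria of some inhibition by methylglyoxal, a separate component. Peroxide then gets credit for both. Whenever two affected processes feed one measurement, subtraction merges them.

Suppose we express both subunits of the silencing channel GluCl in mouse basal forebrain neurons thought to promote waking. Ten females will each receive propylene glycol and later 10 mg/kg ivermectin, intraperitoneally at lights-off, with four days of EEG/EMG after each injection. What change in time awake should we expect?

Here the neurons are the intended target, like the nerves or peroxide, and ivermectin's own influence on sleep is the second process. At 10 mg/kg, it increases waking and reduces NREM and REM without a functional channel. Unlike the examples, this opposes the expected effect. Waking may fall slightly, hold steady or rise, so wake-promoting cells could appear irrelevant or even sleep-promoting.

Start at 5 mg/kg, within an apparently narrow window: it can silence while sparing control sleep, whereas 2.5 leaves even two-subunit mice sleeping normally. Validate it in β-only controls, recording one day before and at least two after, and confirm silencing in the experimental cells. Then report the ivermectin-minus-vehicle change in two-subunit mice, less the same change in controls.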